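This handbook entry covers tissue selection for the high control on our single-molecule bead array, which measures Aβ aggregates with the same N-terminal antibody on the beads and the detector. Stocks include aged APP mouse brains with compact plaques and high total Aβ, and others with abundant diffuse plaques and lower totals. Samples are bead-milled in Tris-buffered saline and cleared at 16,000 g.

Clearing at only 16,000 g leaves large aggregates suspended, probably including fragments of diffuse plaques.

1. Try the diffuse-plaque brains first, because compact cores mostly pellet, making total Aβ a poor guide.
2. Ultracentrifuge part of each supernatant at 100,000 g and assay both parts at several dilutions. The sedimentable share, 1 − C100/C16, shows how much signal comes from large material.
3. Choose by volume multiplied by usable dilution at your working spin, since supporting evidence is limited.
4. Choose again if you adopt 100,000 g, because the order can reverse.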